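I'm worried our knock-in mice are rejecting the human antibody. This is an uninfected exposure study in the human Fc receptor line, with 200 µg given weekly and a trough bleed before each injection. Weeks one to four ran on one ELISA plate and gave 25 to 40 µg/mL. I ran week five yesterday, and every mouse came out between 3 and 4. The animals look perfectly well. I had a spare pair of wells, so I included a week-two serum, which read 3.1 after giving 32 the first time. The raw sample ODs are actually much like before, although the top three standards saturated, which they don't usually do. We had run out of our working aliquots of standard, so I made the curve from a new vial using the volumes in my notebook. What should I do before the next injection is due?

Your new standard is almost certainly about ten times too concentrated. The week-two serum fell tenfold too, which rejection can't explain, and unchanged sample ODs with saturated standards point the same way. Week five is probably really 30 to 40 µg/mL, so give the next injection on schedule, taking the trough bleed as usual.

First, compare the concentration on the new vial and its datasheet with what your notebook assumes. Most likely your old working aliquots were prediluted 1:10 and you used those volumes on neat stock. Otherwise, look for a more concentrated lot, a smaller reconstitution volume or a slip in the first dilution.

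Then remake the curve and rerun week five with two or three earlier sera. Add your dosing antibody at a known concentration as an independent check, or use it as the standard if the vial remains suspect. The old sera should return to within about 20% of their original values. Report the rerun rather than multiplying yesterday's numbers by ten, since that curve was partly saturated. Anti-drug antibodies are only worth testing for if individual mice remain low once the controls read correctly.

While you're at it, freeze single-use aliquots of pooled serum to run on every plate, and write the concentration on your new working standards.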